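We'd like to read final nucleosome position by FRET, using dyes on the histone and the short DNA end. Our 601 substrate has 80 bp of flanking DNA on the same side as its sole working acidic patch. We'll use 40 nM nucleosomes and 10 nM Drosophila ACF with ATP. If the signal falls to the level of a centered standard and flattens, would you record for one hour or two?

Either could stop at an intermediate. Limiting ACF can center this substrate, then shift it toward an end overnight or over days. Your dyes may miss travel beyond the center, so check aliquots on native gels.

Run one course with 100 nM ACF and 2 mM ATP, and sample your normal mixture overnight, maintaining wild-type and ATP-free controls. Continue for days only if results conflict, bands keep moving or extra ACF is unavailable. If both remain centered, record for an hour. If only your asymmetric particle moves onward, and only with ATP, don't report the plateau as final.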